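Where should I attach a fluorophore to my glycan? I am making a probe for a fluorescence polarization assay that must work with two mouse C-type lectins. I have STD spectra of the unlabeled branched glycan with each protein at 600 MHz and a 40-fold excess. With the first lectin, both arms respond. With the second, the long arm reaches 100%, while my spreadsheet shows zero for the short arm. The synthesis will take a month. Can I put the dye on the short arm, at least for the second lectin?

Find out what that zero means before you start. It could describe an arm sitting in solvent, or an arm in the binding site whose signals are too broad to detect. Exchange between free and bound states can erase a contact residue's STD even at a 40-fold excess, leaving the other arm to be normalized to 100%. You could be putting the dye on the part the lectin needs.

Record the glycan alone in identical buffer, at the same field and temperature. Overlay it with the off-resonance spectrum for each lectin, and **compare the width and height of every assigned signal**, including any left out of your spreadsheet. Look at an unfiltered spectrum too, because a relaxation filter further weakens broad peaks. Anything already broad in the free glycan is undetermined and cannot justify an attachment site.

If a lectin causes no marked selective broadening, calculate (I_off − I_on)/I_off and scale to the strongest proton. Initial build-up slopes help with longitudinal relaxation bias, although they cannot bring back vanished peaks.

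If the short arm broadens severely only with protein, discard that lectin's percentage map. Replace the zero with "probably involved, STD unmeasurable," and mark the clear STD on the long arm separately. Both arms then probably participate, perhaps in alternative binding modes. Compare the lectins qualitatively unless both datasets pass the overlay check.

You can test the explanation by adding a competitor or more glycan, which should sharpen the affected signals. A temperature change provides another test for exchange. Broadening of all lines alike locates nothing and may come from shimming, viscosity or aggregation.

Then choose a position that stays sharp and lacks STD with both lectins. Your first lectin already argues against the short arm for a shared probe. Even "no contact detected" does not guarantee room for a dye, so confirm that unlabeled glycan displaces the finished probe.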